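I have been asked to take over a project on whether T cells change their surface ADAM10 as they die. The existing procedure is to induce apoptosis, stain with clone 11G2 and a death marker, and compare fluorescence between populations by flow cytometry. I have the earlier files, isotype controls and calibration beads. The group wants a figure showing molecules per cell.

Converting fluorescence to molecules assumes that the antibody reaches its target equally well in both populations, and I cannot assume that here. Apoptotic T cells can become nearly 11G2-negative while their ADAM10-dependent shedding increases. The likely reason is that externalized phosphatidylserine tips the disintegrin domain, where this clone binds, toward the membrane. Neither beads nor isotypes will recover an obstructed site.

I therefore need an extracellular tag or an antibody recognizing a different external site. Either could be obscured too, so I will check it against knockout cells and against surface biotinylation of sorted populations, read on a denaturing immunoblot.

Next I will stain cold, unfixed cells with both reagents in parallel and keep only events that exclude viability dye. For each reagent, I will calculate R = (apoptotic signal − apoptotic background) / (live signal − live background).

If R is far smaller for 11G2, masking is supported. If both fall together, surface loss is supported. The mechanism rests on indirect evidence, so I must allow for either outcome. The old files tell me only about epitope accessibility.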